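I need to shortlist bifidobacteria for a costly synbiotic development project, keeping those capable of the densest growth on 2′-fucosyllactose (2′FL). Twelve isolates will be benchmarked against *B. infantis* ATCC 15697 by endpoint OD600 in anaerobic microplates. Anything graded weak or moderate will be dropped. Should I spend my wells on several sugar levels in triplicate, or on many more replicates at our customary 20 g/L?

Use several levels. Your 20 g/L is 2%, and in modified MRS microplates that understates your benchmark's attainable OD by nearly half. ATCC 15697 peaks at 0.4–0.8% 2′FL and declines above that. Extra replicates would only measure the depressed benchmark more precisely. The isolates may or may not share the decline, so you could both admit ordinary candidates and discard good ones.

1. Grow every strain at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, keeping the base medium at equal strength. Simply switching to the lowest level won't do, because too little sugar also lowers yield.
2. After 72 hours, resuspend and measure OD and pH. If high-sugar wells are both less turbid and more acidic, repeat with more buffer before blaming acid.
3. Record each strain's peak OD with the concentration that produced it.
4. Confirm close decisions by cell counts or dry mass, since clumping and cell size affect OD.

Build the shortlist by comparing each isolate's own peak with the benchmark's peak.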